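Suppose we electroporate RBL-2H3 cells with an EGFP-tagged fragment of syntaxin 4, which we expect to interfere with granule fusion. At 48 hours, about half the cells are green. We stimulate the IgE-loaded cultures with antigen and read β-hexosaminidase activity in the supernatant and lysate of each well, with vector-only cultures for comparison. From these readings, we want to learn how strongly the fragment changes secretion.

Begin with what a well adds together. Let a fraction f of cells express the fragment. Ordinary cells release a share R of their enzyme, and expressing cells release R + d. Assuming similar enzyme content,

measured release = (1 − f)R + f(R + d) = R + fd.

Subtracting the control therefore gives fd, which here is only half of d. Extra wells estimate that diminished difference more precisely. To enlarge it, we must raise f.

This requires removing nonexpressing cells before transient expression fades. G418 can act quickly enough in electroporated RBL-2H3 cells: **0.6 mg/ml between hours 24 and 48 can lift f from about 0.5 to almost 0.9.**

Call the unselected fraction p and the selected fraction q. The predicted effect grows by q/p, somewhat less than twofold. If all pN positive cells among N survive, they belong to a final population of pN/q. The yield is thus p/q, a little over half.

The procedure follows from these relations.

1. Survival must track transfection, so both plasmids need a mammalian neomycin-resistance cassette. Synthetic siRNA would need an accompanying resistance plasmid.
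2. Yield falls, so start with at least twice the usual cells. Use about 6 million per 600 µl DMEM with 25–50 µg DNA, initially at 250 V and 950 µF.
3. Resistance needs time to appear, so leave the first day drug-free. Then select both arms identically to keep R comparable.
4. At hour 48, wash, plate matched numbers of living cells, load with IgE and stimulate.
5. Compute supernatant/(supernatant + lysate) activity, with and without antigen, for each plasmid.

The algebra does not explain the speed of enrichment, which rests on one laboratory's experience with this line. Measure p and q by live-cell flow cytometry, count survivors, and titrate the dose if q disappoints. Verify increased product per microgram by blotting, a preserved antigen response with resting release below about 3%, and detection of a known enhancer.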